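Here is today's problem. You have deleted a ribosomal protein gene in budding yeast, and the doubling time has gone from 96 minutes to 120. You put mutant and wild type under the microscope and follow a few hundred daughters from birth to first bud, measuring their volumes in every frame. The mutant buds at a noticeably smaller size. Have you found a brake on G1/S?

Size can't tell you. Across this range of growth rates, daughters that start equally big wait about equally long. Yours grow at four-fifths the speed, so they'll manage four-fifths the log volume gain with every brake intact.

So read the clock. Trim the largest and smallest tenth of each strain's newborns, and slice the size range they still share into ten equal intervals. In each, take median mutant G1 minutes minus median wild-type minutes, then average. Near zero, you're looking at a growth defect. If it's more negative than wild-type repeats can explain, you have a candidate brake.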